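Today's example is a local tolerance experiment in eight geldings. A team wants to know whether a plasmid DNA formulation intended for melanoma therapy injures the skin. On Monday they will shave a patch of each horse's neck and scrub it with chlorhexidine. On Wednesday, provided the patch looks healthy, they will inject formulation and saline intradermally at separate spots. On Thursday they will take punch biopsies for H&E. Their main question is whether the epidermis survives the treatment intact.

What will the saline sections look like? You probably expect normal skin. However, shaving and scrubbing can leave horse skin with microscopic ulcers three days later, however healthy it looks. Expect focal ulcers and mixed perivascular dermatitis, mostly lymphocytic, with macrophages around vessels and beneath ulcers. Neutrophils vary and may spread through the deep dermis. You could blame all this on the plasmid, or miss real plasmid injury within it.

The most valuable step is therefore to change the preparation. Clip gently before injecting. Shaving does ease sectioning, so do it immediately before biopsy, when inflammation has little time to develop.

Second, prepare every injection site identically, down to the local anaesthetic. Also biopsy prepared but uninjected skin and untouched skin. Add horses given only vehicle, because a systemic response may raise cell counts at a treated horse's saline sites.

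Third, code the slides and score the epidermis, papillary dermis and reticular dermis separately.

Fourth, count cells, since H&E scores may not distinguish DNA from saline. Stain for calprotectin and average the positive myeloid cells over five random fields per dermal layer. Leave out epidermis and hair sheaths, which also stain. Compare treated and control sites within each horse, watching the reticular dermis, where differences are likely to be clearest.

Finally, decide what caused any ulcers. Similar ulceration at uninjected, saline and treated sites points to preparation, and only an excess counts against the plasmid. But if the controls are ulcerated, finding no difference does not show that the epidermis tolerates it.

The evidence here is thin. We cannot separate the razor from the scrub or say how often ulcers form and how fast they heal, and late shaving is untested. Take pilot biopsies under your own protocol, and do not assume the same injury in merely clipped skin or other species.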